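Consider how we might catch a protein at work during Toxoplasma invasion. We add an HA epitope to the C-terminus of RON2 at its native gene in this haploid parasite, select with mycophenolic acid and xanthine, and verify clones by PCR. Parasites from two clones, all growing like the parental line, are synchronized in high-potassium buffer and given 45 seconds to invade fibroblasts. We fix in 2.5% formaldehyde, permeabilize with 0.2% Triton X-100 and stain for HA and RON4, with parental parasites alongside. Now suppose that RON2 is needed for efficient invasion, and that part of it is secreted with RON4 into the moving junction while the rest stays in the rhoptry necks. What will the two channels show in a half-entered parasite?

Epitope tagging works best on proteins whose tagged end is dispensable, retained and exposed, so the question is whether RON2 behaves that way. Its C-terminal region binds AMA1, and a tag could conceivably interfere. However, HA is small and lies beyond the binding segment. Your haploid clones have no untagged copy to fall back on, so normal growth in both argues against serious impairment. Cleavage could remove the tag, but RON2's known maturation is N-terminal, giving little reason to expect that.

The staining also assumes that antibodies can reach their targets, which is less automatic in a tight junction or a packed organelle. Gentle saponin treatment can leave rhoptries unstained, but 0.2% Triton should open both parasite and host membranes, while formaldehyde holds the complex in place. Crowding might dim the junctional signal, but is unlikely to erase it.

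I would expect HA and RON4 to coincide in a ring at the constriction of a half-entered parasite, often seen as a band or two flanking dots in a single optical section. Both should also label the rhoptry necks at the apical end, which is already inside the host cell. Parental parasites should show the same RON4 pattern with only background HA.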